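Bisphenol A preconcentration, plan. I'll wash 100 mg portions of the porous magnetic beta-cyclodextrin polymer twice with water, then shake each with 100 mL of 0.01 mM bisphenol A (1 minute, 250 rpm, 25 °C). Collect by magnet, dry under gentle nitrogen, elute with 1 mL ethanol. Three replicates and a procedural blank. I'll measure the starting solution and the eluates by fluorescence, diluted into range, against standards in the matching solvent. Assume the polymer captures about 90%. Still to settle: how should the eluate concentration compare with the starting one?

Each portion meets 1 µmol of bisphenol A and captures about 0.9 µmol, or 0.2 mg. Is 1 mL of ethanol enough to release it? Poor recovery would require binding to stay strong in ethanol, but inclusion in cyclodextrin is largely driven by the hydrophobic effect, which mostly disappears in that solvent. The load is also far below the solubility limit. Liquid held in the pores reduces the volume I recover without much changing its concentration, and drying prevents dilution by rinse water.

With the volume reduced 100-fold and 90% captured, the eluate should approach 0.9 mM, or roughly 90 times the starting concentration, with residual binding putting it somewhat below that ceiling.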